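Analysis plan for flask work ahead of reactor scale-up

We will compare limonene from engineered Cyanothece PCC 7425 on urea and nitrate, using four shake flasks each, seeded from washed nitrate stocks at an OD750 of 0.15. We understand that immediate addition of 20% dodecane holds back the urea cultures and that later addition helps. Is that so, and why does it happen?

Yes. Immediate dodecane lowers growth and limonene recovery in dilute urea cultures while largely sparing growth on nitrate, for reasons that remain obscure. Adding it after 72 hours eases the penalty, perhaps because more cells are present by then, or perhaps because they have adjusted to urea. Yield still tops out near half that on nitrate, and our report will name both the solvent and urea itself as candidates for that shortfall. The primary comparison will be limonene per litre of culture, with urea flasks overlaid at 72 hours and nitrate flasks at inoculation.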